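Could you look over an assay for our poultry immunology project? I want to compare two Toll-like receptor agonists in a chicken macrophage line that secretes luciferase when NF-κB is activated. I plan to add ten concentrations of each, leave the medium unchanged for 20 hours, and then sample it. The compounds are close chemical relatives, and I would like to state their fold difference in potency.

Your medium collects luciferase for 20 hours, and you sample it just once. That leaves you unable to tell whether the fold difference would be the same at another hour. It can change greatly: in human THP-1 interferon reporter cells, the gap between the STING agonists diABZI-3 and SR-717 is about 70 times wider at 24 hours than at 8. Your chicken cells need their own check, even with closely related compounds.

Set up duplicate plates and read one at 8 hours and the other at 20. Spread the concentrations widely enough to retain a floor and a ceiling if either curve slides 100-fold. Do this in three independent runs. For each reading, compute R = EC50_B / EC50_A, and test whether the within-run change in log R differs from zero.

If R holds within error, give one value for 8–20 hours. If it shifts, state both values with their times, sample later to look for leveling, and then compare how quickly signaling starts at equally effective doses.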